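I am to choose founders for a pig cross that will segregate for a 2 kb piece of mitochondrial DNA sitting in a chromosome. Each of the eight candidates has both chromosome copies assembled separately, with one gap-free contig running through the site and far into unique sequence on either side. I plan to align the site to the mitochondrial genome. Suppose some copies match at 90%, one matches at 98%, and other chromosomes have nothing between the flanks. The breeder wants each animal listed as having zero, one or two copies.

The 98% would catch my eye. In some pig assemblies, certain nuclear insertions of mitochondrial DNA differ from the mitochondrial genome by about 2%, while most assemblies put the same insertions near 10%. An age proportional to divergence then comes out about five times too young. If I were computing a date, I would compare many assemblies and examine the odd animal's raw long reads first.

But the breeder wants a count of copies, and no divergence enters that count. Whether the 98% reflects something the software did or something the animal really carries, there is an insertion between those flanks. It scores the same as a copy at 90%.

The empty sites would bother me in a fragmented assembly, which can miss an insertion. Here each contig runs straight through the site, so I can see the flanks joined to each other.

I will locate the flanks on both chromosome copies, score each as occupied or empty, and send the breeder the totals without investigating the identities.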